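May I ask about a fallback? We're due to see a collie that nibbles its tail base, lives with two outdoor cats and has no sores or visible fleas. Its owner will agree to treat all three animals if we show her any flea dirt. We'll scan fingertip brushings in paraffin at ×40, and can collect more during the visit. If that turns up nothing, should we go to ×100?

Raising the power would leave you with the same task, which is picking a rare item out of a crowd, and you'd see less of the crowd at once. When finding something is the difficulty, it probably helps more to make it announce itself. A flea dropping can do that, since water draws its blood out into a stain. Under oil it remains one grain among many, and further empty fields could persuade the owner that nobody needs treating.

Try wet paper next, as it detects slight contamination on dogs more often than a slide scanned at ×40. You'll need dry material, so brush the whole dog vigorously again, or better, reserve half of the first collection before adding oil. Spread it, free of hair and crusts, on white blotting paper and add three drops of water. Leave it for ten minutes to dry, then tap from behind and look for reddish halos. Still scan the other half, and accept either positive. If only the paper shows anything, make sure that the nibbling hasn't drawn blood.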